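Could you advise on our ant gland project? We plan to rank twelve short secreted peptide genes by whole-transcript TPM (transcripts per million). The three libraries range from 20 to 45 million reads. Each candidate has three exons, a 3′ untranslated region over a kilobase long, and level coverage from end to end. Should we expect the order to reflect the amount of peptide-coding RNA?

Most people would query the unequal library sizes, but TPM scales each library to the same total.

What caught my eye was a whole being used to measure a small part. Weighing a seaweed extract's calcium precipitate overstates its alginate in that way, because other material settles with it. The RNA-seq version arises when a long untranslated region is covered far more deeply than the coding sequence. That happens in some ant genes, for unknown reasons, and can rank a scarce peptide highly.

It requires uneven coverage, though, and yours is level. Average depth over each transcript therefore matches depth over its coding sequence, and a coding-only ranking should give essentially the same order.

So yes, expect TPM to reflect peptide-coding RNA in these twelve. Run your usual quantification, average the three libraries, and take the leaders forward as planned.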